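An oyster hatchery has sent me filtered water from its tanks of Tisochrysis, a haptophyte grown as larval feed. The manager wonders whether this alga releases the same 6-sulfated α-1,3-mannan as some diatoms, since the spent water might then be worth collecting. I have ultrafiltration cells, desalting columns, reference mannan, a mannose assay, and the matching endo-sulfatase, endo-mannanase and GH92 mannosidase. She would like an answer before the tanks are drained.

The signal in this test arises when enzymes cut the polymer into small sugars, so a flat reading can mean either no mannan or no cutting. In diatom exudate, the enzymes can be entirely inactive until the glycan is purified, and ultrafiltration leaves that problem in place. The evidence is slim and I cannot assume a haptophyte behaves likewise, but digesting reference mannan in both crude concentrate and buffer will test it.

For the answer itself, I will bind the tank water's glycans to an anion exchanger and collect NaCl steps through at least 2.5 M. The diatom mannan comes off near 2 M, but here I will locate mannose-rich fractions by acid hydrolysis. After desalting, I will digest them beside heat-inactivated controls. Because the main product is mannose-6-sulfate, an exo-acting sulfatase must precede my mannose assay.

If those fractions are blank yet recover a spike as well as buffer does, I will tell her this particular mannan was not detected, though others could be present. Poor recovery means an inconclusive result and further purification.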